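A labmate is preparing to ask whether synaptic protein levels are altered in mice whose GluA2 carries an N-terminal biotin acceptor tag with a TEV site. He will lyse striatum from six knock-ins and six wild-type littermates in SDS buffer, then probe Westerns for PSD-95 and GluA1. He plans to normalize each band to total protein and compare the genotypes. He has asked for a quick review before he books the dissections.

The plan is sound. This line does have a blotting trap, so it is worth recalling where it applies. When the protein being quantified is the tagged GluA2, the attached insert gives a smeared doublet with misleadingly low signal. That comparison calls for treating both genotypes with TEV or vehicle and reading abundance from the cleaved lanes.

He, however, is probing for PSD-95 and GluA1. Neither carries an insert, so each is the same protein in both sets of mice. GluA1 does assemble with GluA2 in the brain, but the subunits separate on a denaturing gel. A digest would remove nothing from either target and would only add handling. His SDS buffer is also fine, since there is no protease to keep active.

The usual care is enough. He should put both genotypes on each gel, stay within the linear range, normalize to total protein and give knock-in/wild-type ratios with confidence intervals, counting each mouse as one replicate. Any difference can be interpreted as on any other Western. He should book the dissections and proceed as written.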